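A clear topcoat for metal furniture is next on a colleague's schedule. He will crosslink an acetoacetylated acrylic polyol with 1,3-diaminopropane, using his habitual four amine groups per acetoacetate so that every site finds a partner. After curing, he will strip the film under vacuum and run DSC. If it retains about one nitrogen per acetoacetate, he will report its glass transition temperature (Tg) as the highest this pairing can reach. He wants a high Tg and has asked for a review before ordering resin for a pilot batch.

The weak step is assuming that more diamine can only bring Tg up to a plateau. In acetoacetylated branched polyglycerol, Tg with 1,3-diaminopropane peaks near stoichiometry and falls at 2.4 or more amine groups per acetoacetate, even after stripping. Nitrogen stays near one per acetoacetate during that fall, so his analysis cannot establish full crosslinking. Whether the acrylic behaves alike is unsettled, and he should not treat the excess as harmless.

He should make two films, at 1.2 and at 4 amine groups per acetoacetate, and cure and strip them identically. He should compare Tg on the second DSC heating at 10 °C/min, then compare infrared spectra for extra bands at 1739 and 1238 cm⁻¹. A lower Tg or growth of those bands at 4 rules that feed out.

The usual choice would be 2,2′-(ethylenedioxy)bis(ethylamine) or Jeffamine D230 at 1.2, but in polyglycerol these give up roughly 50 to 70 °C. Since he needs a high Tg, he should keep 1,3-diaminopropane and plan the pilot batch at 1.2, or 0.6 molecules per acetoacetate.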